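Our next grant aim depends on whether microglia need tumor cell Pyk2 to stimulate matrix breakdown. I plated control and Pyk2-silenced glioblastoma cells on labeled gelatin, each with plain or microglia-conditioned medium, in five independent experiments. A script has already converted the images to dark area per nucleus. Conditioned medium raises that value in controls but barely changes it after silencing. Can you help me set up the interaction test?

Check the images before fitting anything. Silenced cells may tear gelatin, and if conditioned medium lessens tearing while increasing digestion, the changes could cancel and mimic Pyk2 dependence.

Blindly inspect all four groups for abrupt gaps adjoining bright folds. Mask both out before background correction, apply one threshold, and recalculate area per nucleus within the surviving regions. Fit knockdown, medium and their interaction, blocking by experiment, with and without masking. Tabulate tearing and cell exclusions by group. These criteria are unvalidated, so check that suspected tears persist under GM6001. If any group is unscorable, the interaction cannot be estimated.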